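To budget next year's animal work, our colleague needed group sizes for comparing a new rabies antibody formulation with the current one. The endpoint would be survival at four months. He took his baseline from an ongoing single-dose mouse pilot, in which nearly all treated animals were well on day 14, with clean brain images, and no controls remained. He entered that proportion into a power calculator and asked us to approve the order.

Hold the order, because the calculation treats two-week health as four-month survival. One dose can simply defer rabies, even in mice with working immune systems. Virus may return two to three weeks after injection despite clean images, and deaths can continue into the third month after infection. His baseline could be far too high, which would make the group sizes wrong.

He should first let the pilot run to four months, imaging the inoculation site, spine and brain along the way. For each dosing time, he should then divide the number alive at that endpoint by the number treated. Earlier doses tend to save more mice, but exceptions are possible, so he must use the schedule he actually intends to test.

Next, he should put an exact binomial confidence interval around that proportion and repeat the power calculation across it, since a small pilot leaves wide uncertainty. For a fixed absolute difference, survival near one half demands the most animals.

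Late losses are inconsistent between labs. Completing the pilot will check whether they matter here.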